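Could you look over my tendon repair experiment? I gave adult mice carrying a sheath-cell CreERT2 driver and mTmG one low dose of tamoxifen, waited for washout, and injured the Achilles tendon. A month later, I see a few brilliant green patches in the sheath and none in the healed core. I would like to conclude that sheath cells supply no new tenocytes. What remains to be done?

Writing that now could mistake unrecombined descendants for an absent lineage. With one low dose, a bright reporter may mark over ten times fewer cells than another Rosa26 reporter. Breed driver-positive littermates carrying either mTmG or R26R-EYFP, and dose and injure them identically. Within several litters, compare the labeled fraction of live tendon cells by flow cytometry, since the ranking is unknown for your driver. With whichever labels more, search thick core sections stained with anti-GFP and tenocyte markers. Meanwhile, describe the contribution as undetected but still possible.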